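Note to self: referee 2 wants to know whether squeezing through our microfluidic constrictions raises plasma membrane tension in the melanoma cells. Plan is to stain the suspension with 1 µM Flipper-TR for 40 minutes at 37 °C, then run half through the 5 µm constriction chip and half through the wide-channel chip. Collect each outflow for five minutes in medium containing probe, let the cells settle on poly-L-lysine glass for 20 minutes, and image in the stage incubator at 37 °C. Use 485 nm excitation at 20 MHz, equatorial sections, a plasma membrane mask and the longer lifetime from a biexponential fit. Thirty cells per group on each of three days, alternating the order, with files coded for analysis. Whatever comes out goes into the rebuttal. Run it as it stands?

Let's start with what the referee would conclude from each result, since either goes into the rebuttal. The optics are sound: 485 nm excitation, a 50 ns window and the longer fitted lifetime all suit Flipper-TR. Forty minutes of staining may label some endosomes, but we mask the plasma membrane, and probe in the collection medium limits washout. The wide channel, alternating order and coded files take care of much of the handling bias.

The difficulty is when we look. Flipper-TR's link to tension rests on membranes measured while under load, as during osmotic swelling or pipette aspiration. It reports current lipid packing and keeps no record of an earlier stretch. Our cells leave the constriction at least 20 to 25 minutes before imaging, whereas tension typically relaxes over seconds to minutes as cells recover their shape and adjust their membrane area. Meanwhile, we let them attach to poly-L-lysine, which can itself alter tension.

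Could the matched control rescue us? It accounts for settling, but it cannot recover a difference that has already decayed. Equal lifetimes would therefore say little about squeezing. A lasting difference is possible, but it could reflect lipid changes after blebbing or repair, or altered spreading, as well as tension. Neither result would answer the question, and more cells would not help.

So we need to measure during deformation. A lifetime fit usually needs seconds of photon collection, and freely passing cells may be too fast. We can lower the driving pressure to hold a cell in the constriction, and describe it in the rebuttal as a held cell, since its tension may differ from that during rapid transit. This also lets us compare each cell with itself before entry.

I'm confident we shouldn't run it as it stands, though I can't predict whether tension rises. We should put the chip in the stage incubator and image the same cells before and inside the constriction, with wide-channel cells timed identically, keeping the three days and coded analysis. Because the walls will now lie beside our membrane mask, we should first image a cell-free channel containing probe to check for background fluorescence.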